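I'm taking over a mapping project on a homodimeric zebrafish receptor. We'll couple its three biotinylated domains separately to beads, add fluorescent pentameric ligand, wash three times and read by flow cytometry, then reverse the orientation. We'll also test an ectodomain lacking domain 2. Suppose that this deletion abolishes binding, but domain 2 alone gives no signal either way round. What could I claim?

"Necessary but not sufficient" comes to mind, but the second half depends on a piece of a dimer performing in an assay suited to the whole. A negative there mixes up two questions: whether the piece has the site, and whether this presentation can reveal it. Loss of pairing could separate those answers, and so could washing.

Here the piece is domain 2, and both bead orientations involve artificial clustering and three washes. Any such error would make me underrate the domain and go hunting for a second contact that may not exist.

In pentamer plate assays, a lone domain can be negative in both directions despite binding with about the intact affinity by surface plasmon resonance (SPR). That rests on little evidence, with no settled mechanism, and I can only suspect that beads share the problem.

So I could claim just that the deletion loses binding and that the beads detect none with domain 2. To go further, I'll put all three domains and the intact ectodomain on a streptavidin SPR chip, equimolar with about 150 response units of tag reference. I'll need monomeric ligand, freshly gel-filtered, covering 0.1 to 10 times the intact KD. If domain 2 binds specifically and saturates with a comparable KD, the main site is there, though it might still be pairing on the chip. This run comes before any claim that a second domain is required.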